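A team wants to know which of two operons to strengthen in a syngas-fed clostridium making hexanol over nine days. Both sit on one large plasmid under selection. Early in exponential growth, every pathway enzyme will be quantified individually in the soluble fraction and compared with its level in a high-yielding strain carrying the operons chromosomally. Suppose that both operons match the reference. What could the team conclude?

Model answer: Insoluble aggregates might ordinarily inflate the figures, but only soluble protein is being counted. The real limitation is that adequacy is tested at the beginning of a period throughout which it is needed. A shortage that develops later is invisible to such a test, especially if the reference is changing as well.

The team could conclude only that both operons start at reference levels. Declaring that neither needs attention might divert effort to cofactors or gas transfer while an enzyme deficit goes unnoticed.

Early equality can give way to a substantial gap by stationary phase, because plasmid-borne expression can decrease under selection while chromosomal expression increases. This behaviour is unexplained and thinly documented, but it may be what marks out the better producer. The team should find each strain's plateau in a pilot and harvest triplicates as it is reached, with gas still supplied. If the early harvest is also affordable, they should divide late abundance by early abundance for each operon, reading a value well under one as fading. Otherwise, they should keep only the early stationary harvest.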